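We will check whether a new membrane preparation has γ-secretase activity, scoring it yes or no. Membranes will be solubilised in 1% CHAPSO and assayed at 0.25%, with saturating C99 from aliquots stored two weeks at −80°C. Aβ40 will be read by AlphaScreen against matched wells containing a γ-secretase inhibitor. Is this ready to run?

Excess detergent can suppress the enzyme, but dilution to 0.25% takes care of that. The other thing to consider is the stored substrate, since proteins can change while they wait. Frozen C99 can give scattered or stepped signals, probably through aggregation, which is why saturation curves need fresh material. That trouble arises at low substrate, however, and this protocol has no such wells. At saturation, frozen C99 stays highly active, and you ask only whether cleavage occurs. Go ahead as drafted.

1. Solubilise and dilute the membranes, and thaw an aliquot of C99.
2. Incubate at 37°C with saturating substrate, with and without inhibitor.
3. Dilute both sets equally for detection and read them.
4. Score the preparation as active if its signal clearly exceeds that of the inhibited wells.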